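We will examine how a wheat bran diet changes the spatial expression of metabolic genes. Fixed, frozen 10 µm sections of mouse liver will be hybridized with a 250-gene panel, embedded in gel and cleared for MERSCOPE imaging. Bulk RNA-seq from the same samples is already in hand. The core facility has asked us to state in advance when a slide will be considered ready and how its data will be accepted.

Slides will be cleared until the tissue is transparent, as the manufacturer directs. That endpoint becomes misleading in plant material such as young wheat inflorescences, which can remain visible yet image well, probably because cell walls survive protease and detergent. Those sections call for a timed digestion and a decision based on autofluorescence and nuclear staining. Our sections are mouse liver and have no cell walls, so lingering opacity can reasonably be read as incomplete clearing.

We will therefore use the manufacturer's reagents, temperatures and time limits for fixed, frozen animal tissue and inspect the slides daily. Any section that stays cloudy will receive the further treatment recommended in that guidance before it is imaged. Photobleaching will follow the same guidance. Once a section is transparent, we will stain it with DAPI and PolyT, confirm the staining and load it.

Acceptance of the decoded data will rest on transcripts per cell, the share of blank barcodes and agreement with bulk RNA-seq. Known periportal and pericentral markers must appear in their expected zones before diets are compared.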